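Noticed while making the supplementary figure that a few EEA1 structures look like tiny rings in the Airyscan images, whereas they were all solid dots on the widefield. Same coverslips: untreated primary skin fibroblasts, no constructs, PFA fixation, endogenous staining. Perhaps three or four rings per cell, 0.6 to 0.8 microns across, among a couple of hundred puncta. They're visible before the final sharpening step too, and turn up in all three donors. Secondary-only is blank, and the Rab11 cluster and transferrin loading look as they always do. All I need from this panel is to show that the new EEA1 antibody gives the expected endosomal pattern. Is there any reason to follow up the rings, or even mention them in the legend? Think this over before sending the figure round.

There's no reason to follow these up, because the rings are part of the expected pattern. EEA1 sits on the cytoplasmic face of the endosome membrane, so a larger endosome seen in optical section has a bright rim and a dark lumen. Airyscan can resolve that at 0.6 to 0.8 microns, whereas widefield blur and out-of-focus light readily fill in the centre.

Three or four among a couple of hundred puncta is just the large end of the normal size range. They're present before sharpening and in all three donors, the secondary-only is blank, and Rab11 and transferrin look normal, so nothing suggests an artefact or a trafficking problem. If anything, staining around the rim is what I'd hope to see from an EEA1 antibody.

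The legend doesn't need to mention them unless one is conspicuous in the panel. In that case, I can add: "Larger endosomes occasionally appear as rings, consistent with EEA1 on the limiting membrane."

I'll keep the representative field, make sure there's a scale bar and that the legend says Airyscan, and send the figure round.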